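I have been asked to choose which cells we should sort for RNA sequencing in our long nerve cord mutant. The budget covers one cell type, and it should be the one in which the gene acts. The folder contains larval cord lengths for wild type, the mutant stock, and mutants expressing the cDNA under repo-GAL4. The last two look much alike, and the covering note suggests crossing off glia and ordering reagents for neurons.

I can't cross off glia yet. repo-GAL4 is a lethal insertion in repo, and one copy can lengthen an already long mutant cord by nearly half. Substantial rescue could therefore land right on the driverless mutant's value. Evidence for that enhancement is thin, so I'll check ours by measuring mutants with the same driver chromosome and reporter but no cDNA. I'll subtract the cDNA group's mean from theirs and calculate a confidence interval. If the difference is clearly positive, glia remain candidates for sorting. The order waits for that cross.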